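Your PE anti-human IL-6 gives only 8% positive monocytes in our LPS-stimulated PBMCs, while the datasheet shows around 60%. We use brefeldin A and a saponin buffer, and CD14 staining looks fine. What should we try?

The first thing to check is when the brefeldin A goes in. Monocytes make IL-6 early, so adding it after overnight LPS misses much of the response, while adding it beforehand can blunt activation. Try 100 ng/mL LPS on 1 to 2 million PBMCs per mL, add 5 µg/mL brefeldin A within the first hour, and harvest at five to six hours. Compare this with the datasheet conditions, and check that you are both reporting a percentage of monocytes.

Next is permeabilisation, which good CD14 surface staining doesn't test. Saponin is reversible, so it must be in the antibody dilution and the washes. Fix in 2 to 4% formaldehyde for 15 to 20 minutes, then stain for 30 minutes in about 0.1% saponin, trying half, one and two times the recommended antibody amount.

The stimulation itself may also be weak. Use a fresh, well-vortexed LPS aliquot and medium containing serum, which supplies LPS-binding protein. If the cells were frozen, compare them with fresh ones, ideally from a second donor. Activated monocytes also stick to plastic and can lose some CD14, so you may be missing the best responders. Culture in polypropylene tubes or harvest with cold PBS and 2 mM EDTA, and keep the CD14 gate generous. Set the IL-6 gate on unstimulated cells given brefeldin A, checking that they aren't already positive.

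To separate these in one run, co-stain for TNF and collect supernatant from a parallel well without brefeldin A for an IL-6 ELISA. Little secreted IL-6 points to the LPS or cells. Good secretion with both stains weak points to the secretion block or permeabilisation. Strong TNF and good secretion with weak IL-6 staining points to the antibody.

In that last case, check that the vial hasn't been frozen or left in the light, and send us the lot number, protocol and plots so we can look into a replacement.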